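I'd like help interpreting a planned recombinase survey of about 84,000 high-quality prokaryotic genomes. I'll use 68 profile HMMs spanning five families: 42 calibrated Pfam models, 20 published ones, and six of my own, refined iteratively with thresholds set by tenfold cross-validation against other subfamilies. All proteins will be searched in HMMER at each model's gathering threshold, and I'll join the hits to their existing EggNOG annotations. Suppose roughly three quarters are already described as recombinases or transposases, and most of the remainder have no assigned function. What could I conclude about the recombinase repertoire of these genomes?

If I imagine this survey turning out wrong despite good cross-validation, the step I'd suspect is the move from a domain match to a functional label. Testing against other subfamilies shows that a model separates recombinases from one another, but says less about unrelated jobs done by similar folds, such as the RNase H-like nucleases related to DDE transposases. Could those account for the unannotated quarter? I doubt they account for much of it. Most of the models have curated thresholds, and common cellular nucleases are well annotated, so widespread cross-reaction should produce many hits with conflicting functions. Here the remainder mostly have no function at all, which is ordinary for mobile element proteins.

I also wonder whether the agreement with EggNOG is circular. Both approaches rest on homology, so they can share errors and both miss unfamiliar families. That makes the agreement a consistency check, and it means I can't read three quarters as either precision or sensitivity. But overturning the broad result would require wholesale misannotation of well-characterised families, which is unlikely. A local problem in one of the six new models is more plausible, and I could spot it by seeing whether the unannotated hits concentrate there, cover the full domain and retain the catalytic residues.

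So I would take the result largely at face value. The survey recovers a repertoire consisting mostly of recognised recombinases and transposases, and adds a substantial set, approaching a quarter of the hits, of credible candidates that the existing annotation left without a function. These are putative members of the five searched families, and their lack of annotation doesn't make them new families. I would describe the whole as a census of recombinase homologues, which will include some inactive copies and housekeeping enzymes such as XerC and XerD.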